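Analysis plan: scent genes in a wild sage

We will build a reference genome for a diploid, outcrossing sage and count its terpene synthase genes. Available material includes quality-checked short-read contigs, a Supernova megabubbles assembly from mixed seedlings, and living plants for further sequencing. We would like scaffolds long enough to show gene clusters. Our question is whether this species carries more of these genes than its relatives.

Rationale. We will not build the reference by scaffolding the contigs against the seedling assembly. With SSPACE-LongRead in one weevil species, a guide of that kind falsely duplicates most BUSCO genes even though the contigs are clean. How large the effect would be in sage is unknown, and any false copies would mimic the expansion we are looking for.

Reference. We will obtain linked reads from one plant, export the assembly in pseudohap2 style, and use one pseudo-haplotype as the reference itself. For a single individual, this gives far less duplication than megabubbles while retaining BUSCO completeness. Using one plant follows a recommendation that has not been tested side by side with pooling.

Initial checks. We will estimate genome size from that plant's k-mers, run BUSCO, and map its reads to the reference. Duplicated BUSCOs, regions at half the typical depth and excess length will be read as signs of retained allelic copies. If they indicate such copies, we will run Purge Haplotigs and repeat all three checks.

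Scaffolding. Any use of one assembly to scaffold another will trigger a new assessment, even when the guide is a pseudo-haplotype. We will tabulate length and BUSCO duplication for each input and the output, omitting scaffolds under 250 bp. The output will be accepted if duplication remains low and length agrees with the k-mer estimate. A fall in duplication after additional scaffolding will not by itself count as a repair, because surplus sequence can remain.

Disputed genes. If the output fails, we will map reads to an assembly containing each suspect gene once and divide its depth by that of single-copy genes. Duplicates with ratios near two will be retained. Ratios near one will be reported as false copies, with no mechanism assigned.

Final count. If false copies are found, we will discard the scaffolded version and count terpene synthases on the checked pseudo-haplotype.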